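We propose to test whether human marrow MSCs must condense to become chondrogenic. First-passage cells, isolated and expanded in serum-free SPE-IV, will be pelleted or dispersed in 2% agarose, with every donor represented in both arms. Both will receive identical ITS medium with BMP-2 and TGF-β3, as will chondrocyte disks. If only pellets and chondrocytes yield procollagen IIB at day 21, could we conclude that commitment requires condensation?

Donor variation is the customary criticism, and your paired design answers it.

My concern is the assumption that an identical medium is equally adequate in two physical settings. Separating cells may remove support for survival along with cues for differentiation, and a sparse medium may not make up the loss. A missing product then has two explanations.

Here the dispersed MSCs could be dying before they have a chance to commit. The pellets test those cells without the gel, and the chondrocytes test the gel without those cells, so neither excludes this. You would be reporting a survival failure as a developmental requirement.

Serum-free-expanded marrow MSCs can indeed die in agarose by day 10 in ITS medium that suits both of your controls, for reasons not yet established. Including 5% SPE-IV throughout induction keeps them viable and allows chondrogenesis. Please add it to all arms so that the media stay matched, treating the dose as a starting point. Keep a few unsupplemented MSC disks for a day-10 live/dead comparison in undigested gels, and score day-21 procollagen IIB among living cells only.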